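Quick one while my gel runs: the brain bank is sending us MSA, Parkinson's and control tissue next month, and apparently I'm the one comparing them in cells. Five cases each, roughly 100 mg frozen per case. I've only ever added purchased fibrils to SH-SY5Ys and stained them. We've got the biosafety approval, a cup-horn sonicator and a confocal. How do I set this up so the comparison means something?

I'd use HEK293T reporter cells expressing A53T synuclein-YFP, since plain SH-SY5Ys express little synuclein and respond poorly to brain seeds. Expect MSA to seed strongly and Parkinson's weakly or not at all. Ask the bank now for affected regions (MSA putamen or cerebellum, Parkinson's cingulate or amygdala), with controls matched for region, age and postmortem delay.

Homogenize at 10% in PBS with protease and phosphatase inhibitors, and save a quarter. Incubate the rest in 1% sarkosyl for 30 minutes, clear at low speed, then pellet at 100,000 g for an hour. Wash, resuspend in 50 µL PBS, sonicate identically in sealed, chilled tubes and freeze single-use aliquots. Without an ultracentrifuge, use clarified homogenate, accepting lower sensitivity.

In 96-well plates, deliver four threefold dilutions in triplicate with about 0.5 µL Lipofectamine per well, starting around 1 µL of extract. Include your fibrils and reagent alone on every plate. Fix at 72 hours and score the percentage of cells with inclusions, blinded, treating each donor as one replicate.

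Dose by tissue weight, but also blot for insoluble synuclein, so you can distinguish more seed from more potent seed. If Parkinson's stays blank despite a clear band, the reporter may not suit those seeds, even if your fibrils work. Try other reporter variants, such as wild-type, or primary neurons for two to three weeks. Pilot everything with fibrils before the tissue arrives, then with one case per group.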